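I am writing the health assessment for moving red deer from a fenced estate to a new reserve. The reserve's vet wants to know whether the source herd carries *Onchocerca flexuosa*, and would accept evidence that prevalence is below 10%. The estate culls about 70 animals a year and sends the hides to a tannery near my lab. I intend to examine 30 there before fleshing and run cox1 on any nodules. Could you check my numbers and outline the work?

Move the examination to the room where the deer are skinned. *O. flexuosa* nodules lie mainly in the back-muscle fascia and tend to stay with the meat, while *O. jakutensis* nodules travel with the hide. A heavily infected herd could pass your tannery check.

1. **Set the sample size.** With no positives in n deer, the upper 95% limit is about 3/(n × s), where s is your chance of detecting an infected animal. Thirty deer give 10% only with perfect detection. For hides, s is unknown and possibly near zero, so no limit is defensible. Even for carcasses, state your assumption and show alternatives. Assuming s is 0.5, for example, you need just over 60 deer.
2. **Secure untrimmed carcasses.** Include animals irrespective of visible nodules, and label each hide and carcass as a pair.
3. **Inspect each pair.** Cover the flesh side of the hide, especially the lower back and thighs. Then work carefully along the carcass fascia between shoulder blades and sacrum, and down the thighs.
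4. **Keep separate records.** Write down the surface and region for each nodule. A carcass you could not see is unexamined and does not count toward n.
5. **Ask whether the vet needs other species.** For those without nodules, remove about 8 by 10 cm of carpal and sternal skin, shave it and digest it with subtilisin. Methylene blue is a less reliable alternative.
6. **Confirm identities.** Use morphology alongside cox1 for worms from either surface, because location is only a clue.
7. **Summarise the findings.** Tabulate species by surface, as the separation may vary with skinning technique. Then give the prevalence, or its upper limit, among adequately examined deer.

Should the estate refuse access, tell the vet that *O. flexuosa* could still be common and that the 10% criterion cannot be assessed without carcasses.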